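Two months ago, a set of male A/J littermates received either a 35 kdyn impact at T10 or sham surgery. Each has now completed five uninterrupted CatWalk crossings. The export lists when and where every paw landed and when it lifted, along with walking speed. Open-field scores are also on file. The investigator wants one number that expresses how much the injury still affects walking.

Each crossing produces four timelines of paw contact. Keeping only the order of landings gives the regularity index:

RI = 100 × 4 × normal step patterns / paw placements.

The injury signal is sham RI minus injured RI. Healthy A/J mice already score around 50%, so a mild lesion may add little disorder and the difference approaches zero. Substituting a textbook 95% merely mislabels a strain trait as damage. Print position also starts out abnormal.

We therefore need information that RI discards, namely how long contacts overlap. Redistributing weight can change these durations however irregular the sequence is. Summing them and dividing by duration gives:

Girdle support = 100 × (time on both forepaws alone + time on both hindpaws alone) / total time analyzed.

Make this primary, with the corresponding four-paw percentage secondary. Average the crossings within each mouse and test two-sided against the sham littermates. Slow walking also lengthens overlaps, so check with speed adjustment.

The preference for girdle support rests on limited observation. Confirm it locally and compare it with the open-field scores.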